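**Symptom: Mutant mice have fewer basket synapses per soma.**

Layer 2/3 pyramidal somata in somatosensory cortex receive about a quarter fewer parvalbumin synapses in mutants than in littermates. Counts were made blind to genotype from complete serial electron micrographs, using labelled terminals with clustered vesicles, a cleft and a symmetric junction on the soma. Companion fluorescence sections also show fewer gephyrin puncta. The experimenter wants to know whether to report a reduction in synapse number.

**Diagnosis:** Apparent losses can mislead when gephyrin is required for counting, because roughly a fifth to a third of somatic inhibitory synapses can lack detectable amounts. That share differs between laboratories and needs checking locally whenever counts depend on it. Here, every synapse was identified by ultrastructure, so gephyrin content could not exclude any, and visible junctions rule out bystanders.

**Action:** Compare the counts as usual, with animals as the replicates, and report the reduction with its uncertainty. No recount or correction is needed. Present the gephyrin staining as a separate observation.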